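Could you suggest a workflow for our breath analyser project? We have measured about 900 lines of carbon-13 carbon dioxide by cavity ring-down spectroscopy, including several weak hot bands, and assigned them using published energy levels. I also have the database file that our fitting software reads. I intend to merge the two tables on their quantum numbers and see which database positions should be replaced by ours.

Check the database's labels before you merge. A line can have the right position, intensity and lower state but the wrong P/Q/R branch, and this can affect a large share of a list. Its upper J is then wrong, so your merge would drop it or compare it with another transition. I know of this for only one isotopologue of another molecule in one release, so your file may be clean.

1. Follow the per-line reference codes to the parent list. Note which positions are empirical and which are calculated, and put incomplete assignments aside.

2. Bring both lists' intensities to the same temperature and abundance convention. This matters because your isotopologue makes up only about one percent of natural carbon dioxide.

3. Pair database and parent lines by exact lower-state assignment, wavenumber and intensity. The essential thing is to ignore branch, upper J and upper parity. Start with 0.005 cm⁻¹ and a factor of two, then vary both to confirm that pairs stay unique and stable.

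4. Count lines whose upper labels agree, lines whose labels differ and lines without partners. If mislabelling is negligible, your original plan is fine.

5. For each conflict, add the wavenumber to the lower-state energy and see which allowed published level, with J′ = J″ − 1, J″ or J″ + 1, matches. This also works without the parent list. Read some raw records to rule out parsing mistakes.

6. Correct the branch and e/f parity, retaining the old values. Confusing Q with P or R flips the inferred parity.

7. Now merge with your measurements, without a wavenumber window, which would hide real discrepancies. Report relabellings, position differences and unmatched lines separately.

8. Plot absolute residuals on a logarithmic axis against wavenumber, before and after repair, marking strong and weak lines. Label errors should disappear from both. Calculated positions that still deviate are candidates for replacement.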